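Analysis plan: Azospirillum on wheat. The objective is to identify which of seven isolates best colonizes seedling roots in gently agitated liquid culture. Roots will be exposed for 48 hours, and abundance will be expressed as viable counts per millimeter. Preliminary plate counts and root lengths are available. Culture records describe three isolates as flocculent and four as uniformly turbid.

Because washing can strip flocculent biofilm and understate colonization, all roots will receive only two slow dips, regardless of remaining flocs. Spare roots will be imaged before and afterward. Alongside direct counts, six additional colonized seedlings per isolate will each share fresh medium with a sterile seedling, whose root will be counted after 48 hours. Mean log CFU/mm will be ranked separately for each endpoint. Where ranks diverge and images show substantial stripping, transfer will take priority. This approach rests on limited Bacillus evidence, so the images must establish its relevance to Azospirillum.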